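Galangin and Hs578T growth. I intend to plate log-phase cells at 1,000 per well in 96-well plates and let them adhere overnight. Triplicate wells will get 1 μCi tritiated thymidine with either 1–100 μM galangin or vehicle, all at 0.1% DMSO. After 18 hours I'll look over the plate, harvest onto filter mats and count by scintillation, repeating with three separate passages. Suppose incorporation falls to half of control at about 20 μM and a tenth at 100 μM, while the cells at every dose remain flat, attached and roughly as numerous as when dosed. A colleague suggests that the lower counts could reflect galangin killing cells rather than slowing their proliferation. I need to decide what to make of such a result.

Let's size up the killing idea first. To explain the counts, we would need to lose about half the cells at 20 μM and nine tenths at 100 μM. Dying adherent cells generally round up, shrink or detach, yet ours remain flat and about as numerous as when dosed. We could overlook a little death, but hardly that much.

Next, thymidine harvesting was developed largely on suspended lymphocytes, and it relies on their DNA reaching the filter. Hs578T cells stick, so we should trypsinise or freeze and thaw before harvesting. Still, similarly attached cells should be recovered similarly, making a tenfold, dose-dependent loss unlikely.

We also rely on the tracer getting in, and some flavonoids impede nucleoside transport. That could shift the apparent potency, although nothing here points to it as the main effect. A cell count after three days would check this independently, since 18 hours allows too little growth to judge by eye.

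We should read this as inhibition of DNA synthesis, half-maximal near 20 μM and about 90% at 100 μM, consistent with slowed proliferation. Killing does not plausibly explain the fall within these 18 hours, though longer exposure could behave differently.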